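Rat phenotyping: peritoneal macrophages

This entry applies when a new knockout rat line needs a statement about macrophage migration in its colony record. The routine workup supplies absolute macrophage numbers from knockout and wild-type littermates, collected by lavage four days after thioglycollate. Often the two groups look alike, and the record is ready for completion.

1. Leave migration unscored for now, because reduced entry and reduced exit could offset each other.
2. Establish an intraperitoneal LPS dose that clearly depletes wild-type lavage macrophages, since mouse doses may not transfer.
3. Give each genotype LPS or vehicle on day 4 and count after four hours. This brief window emphasizes departure.
4. Compare the LPS-to-vehicle ratios directly between genotypes. A larger knockout ratio points to defective exit.
5. Always test LPS-naive cells in transwells, with and without chemoattractant, because adhesion or death can also remove cells from lavage. Score migration using both assays.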